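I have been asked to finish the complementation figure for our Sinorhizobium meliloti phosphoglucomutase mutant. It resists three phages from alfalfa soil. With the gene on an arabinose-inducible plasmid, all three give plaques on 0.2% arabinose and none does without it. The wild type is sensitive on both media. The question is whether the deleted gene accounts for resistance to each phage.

Adding arabinose changed both expression and diet, and the sugar alone might reverse this defect. The wild type cannot reveal that, since it is already sensitive. I see no route from arabinose around the missing enzyme, but rescue can occur without a mapped bypass. A negative polysaccharide assay would not settle it either, because a little receptor may be enough for plaques. The evidence for such rescue is narrow, so I must check our species directly.

I will spot dilution series of each phage on wild type, empty-vector mutant and complemented mutant, all with and without arabinose. Efficiency of plating is the test strain's titer divided by the wild type's on the same medium.

I will read the empty-vector mutant on arabinose first. If it resists while the complemented strain is sensitive, the gene gets credit. If it is partly rescued, only the additional gain counts. If both are equally sensitive, I will repeat with the native promoter. Meanwhile, my legend will say that an effect of arabinose has not been excluded.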